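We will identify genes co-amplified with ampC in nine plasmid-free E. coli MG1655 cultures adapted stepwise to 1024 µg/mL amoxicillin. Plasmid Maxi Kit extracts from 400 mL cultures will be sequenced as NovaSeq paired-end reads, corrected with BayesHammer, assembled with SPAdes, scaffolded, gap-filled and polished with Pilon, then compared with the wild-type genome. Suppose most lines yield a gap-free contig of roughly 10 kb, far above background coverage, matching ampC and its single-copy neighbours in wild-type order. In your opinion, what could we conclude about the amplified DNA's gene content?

The main thing I'd weigh is that short reads cannot span an insertion element of roughly 0.8 to 1.3 kb, and MG1655 carries several in multiple copies. If one sat at the junction between amplified units, SPAdes could stop there or place it in a separate contig. That could leave you wrong about the exact unit length and ends. To undermine the genes you have identified, though, the assembler would have had to join unrelated sequence into the contig. Yours is gap-free, consists of single-copy sequence and follows the wild-type order, so there is little room for such an error. A repeat could also split off a further amplified segment, but that would appear as another high-coverage contig, and mapping the reads to MG1655 would readily show where the elevated depth ends.

I also considered the use of a plasmid kit on plasmid-free cells. These preparations carry over sheared chromosomal DNA and would enrich any circles excised from a tandem array, so the depth is not a dependable measure of copies per cell. However, ordinary carryover gives the background coverage, and it has no plausible reason to favour the same 10 kb around ampC so strongly in independent, amoxicillin-selected lines.

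You could therefore conclude that, in those lines, ampC is amplified as part of a roughly 10 kb chromosomal segment, and that the neighbours on the contig are co-amplified with it. I'd expect these to include the adjacent frd genes on one side and blc and sugE on the other, with the precise list read from each line's boundaries. Those neighbours may simply be passengers. Whether the copies are tandem or circular, and whether an insertion element joins them, are separate structural questions that don't weaken that identification.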